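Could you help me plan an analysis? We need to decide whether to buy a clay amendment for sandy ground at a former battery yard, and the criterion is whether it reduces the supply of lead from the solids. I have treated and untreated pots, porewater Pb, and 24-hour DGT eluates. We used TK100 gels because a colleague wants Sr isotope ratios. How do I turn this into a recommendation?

The usual approach is to compare DGT concentrations and resupply ratios between treatments, but your gels could distort that comparison. TK100 sheds protons that appear to liberate sorbed Pb, giving values some three to ten times those from Chelex. Weakly buffered sand is likely to suffer most. If clay improves buffering, part of its apparent benefit could simply be a smaller sampler artefact.

1. Deploy Chelex in both treatments at equal moisture, temperature and duration, and resample the porewater.
2. Calculate M = ce(Vlayer + Veluate)/fe from eluate concentration, layer and eluate volumes, and Chelex recovery.
3. Obtain cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, D the diffusion coefficient, A the window area and t the duration. Divide by porewater Pb for R.
4. Base the purchase on Chelex. A lower cDGT shows reduced Pb supply, while R shows how well the solids sustain what is dissolved.
5. Label the existing Pb results as upper bounds, without rescaling them. Your colleague can still use those eluates for Sr isotopes.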